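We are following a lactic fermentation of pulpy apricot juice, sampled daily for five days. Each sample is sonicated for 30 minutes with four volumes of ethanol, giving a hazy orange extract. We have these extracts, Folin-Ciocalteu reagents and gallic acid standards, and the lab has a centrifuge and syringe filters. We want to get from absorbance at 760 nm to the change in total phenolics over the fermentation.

The haze is pulp, which can retain reactive material even after sonication. Let D be the dissolved response, P the response from particles and S their light scattering. A cloudy reaction reads D + P + S. Clarifying the extract leaves D, whether you filter or spin hard. Clarifying after the reaction leaves roughly D + P, probably because the particles have already generated dissolved colour.

The fraction lost by clarifying first is therefore P/(D + P), which can reach a fifth to a third. Fermentation can shift that fraction, distorting the trend and defeating any fixed correction.

So resuspend each extract, react a cloudy aliquot completely, filter through 0.22 μm nylon and read promptly. Keep reaction times equal and treat standards and blanks identically. Gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept)/slope.

The evidence for this loss is narrow, so assay your first and last extracts in both orders. The percentage shortfall is 100 × (1 − result clarified before/result clarified after). Both D and P may include reductants other than phenolics.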